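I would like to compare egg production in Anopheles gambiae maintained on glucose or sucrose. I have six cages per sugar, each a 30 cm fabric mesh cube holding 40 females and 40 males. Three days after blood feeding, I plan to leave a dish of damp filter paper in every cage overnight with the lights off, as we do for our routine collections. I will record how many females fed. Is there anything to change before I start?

A dish count reflects both how many eggs females lay and whether they lay them on the dish. The second factor becomes a concern in walk-in cages with reflective floors, where eggs often end up on the metal during dark nights. There, one keeps a dim lamp on a dish near the resting shelter. Your cages are 30 cm fabric cubes, so the dish is always nearby and no expanse of shiny floor competes with it. Go ahead in darkness, without a lamp.

1. Put identical dishes in the same position in every cage before dusk, with a soaked sponge under each paper to keep it wet.
2. Intermix the two sugar groups on the shelves, and collect all dishes at the same hour.
3. Count each paper without knowing its treatment, and divide by that cage's number of fed females. Note any deaths since feeding.
4. Compare the six glucose values with the six sucrose values, treating the cage as the replicate.

Report the difference in mean eggs per fed female with its confidence interval.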